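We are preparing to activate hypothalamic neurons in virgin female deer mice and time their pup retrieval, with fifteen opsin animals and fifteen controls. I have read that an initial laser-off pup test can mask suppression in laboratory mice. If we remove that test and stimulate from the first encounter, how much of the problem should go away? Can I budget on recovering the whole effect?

I cannot give you a percentage. Stimulating first avoids an unstimulated first encounter altogether, but the masking is established for retrieval latency with perifornical urocortin-3 cell-body activation in laboratory mice, and may not extend to parenting duration. In deer mice it is the best bet, with the gain still to be measured. Keep females pup-naive and give both groups ON, OFF, ON, expecting any deficit mostly in the last session. To size the gain, budget for randomising each group to a prior laser-off pup session or a pup-free one, and compare the final opsin-control gaps.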